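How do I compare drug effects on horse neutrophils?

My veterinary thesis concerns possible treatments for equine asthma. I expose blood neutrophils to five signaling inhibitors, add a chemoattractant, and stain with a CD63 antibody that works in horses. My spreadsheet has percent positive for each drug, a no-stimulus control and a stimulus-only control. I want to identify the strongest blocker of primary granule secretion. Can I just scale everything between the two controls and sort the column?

That column would describe surface CD63, but to rank secretion you need to measure something the cells secreted. Myeloperoxidase (MPO) is the natural choice.

The trouble is that primary granules are only one source of CD63. With some pathways shut down, MPO output can be back at baseline while the CD63-positive fraction has only halved. With others, the two agree. An excellent drug could therefore lose to a weaker one. Also, a drug that lowers CD63 in quiet cells gets undeserved credit when everything shares one negative control.

Start with a small trial of your stimulus using an ELISA that recognizes equine MPO. The increase may be as little as twofold, so let the variability guide your replication.

Then split every drug condition, and the solvent control, into tubes with and without stimulus. Use the same cell count and timing throughout. Finish by cooling and spinning them, and keep the supernatants at −80°C with protease inhibitors. Dilutions of 1:30 to 1:50 are a first guess for landing on the standard curve.

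Without permeabilizing, label the remaining cells for viability, a neutrophil marker and CD63, and export brightness as well as percent positive. Discard drugs that kill cells, since those spill MPO.

For each horse, work this out once for MPO and once for CD63:

Percent blocked = 100 × [1 − (drug with stimulus − drug alone)/(solvent with stimulus − solvent alone)].

Sort on average MPO inhibition from at least three independent experiments, without separating drugs that fall within noise. Present CD63 next to it, including resting levels relative to solvent and fold increases. If resting levels move, check total CD63 in permeabilized cells. If the assays conflict, trust cargo and try confirming with elastase.

This advice draws on a narrow base of mouse knockout evidence, so your paired measurements will be the test of how much it matters in horses.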